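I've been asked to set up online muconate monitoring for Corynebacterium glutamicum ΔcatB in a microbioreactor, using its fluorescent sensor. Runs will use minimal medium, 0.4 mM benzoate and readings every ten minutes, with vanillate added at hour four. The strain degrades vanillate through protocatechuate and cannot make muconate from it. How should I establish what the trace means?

A supposedly unrelated substrate arrives while a response is in progress. Testing it on uninduced cells could miss an effect that depends on their state. I remember a protease engineered into mitochondria of adenine-requiring yeast: inexplicably, it works detectably only as adenine runs out. Benzoate might similarly uncover an effect of vanillate, and I could misread a steeper trace as faster production.

In rich medium, quinate, silent alone and unable to become muconate, boosts this organism's benzoate response at only 0.1 mM. That requires QsuB, which makes protocatechuate, so vanillate is suspect, though unproven. I'll run replicated wells with neither compound, each separately and both, on the real schedule, compare benzoate's increment with and without vanillate, and sample for HPLC before and after hour four.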